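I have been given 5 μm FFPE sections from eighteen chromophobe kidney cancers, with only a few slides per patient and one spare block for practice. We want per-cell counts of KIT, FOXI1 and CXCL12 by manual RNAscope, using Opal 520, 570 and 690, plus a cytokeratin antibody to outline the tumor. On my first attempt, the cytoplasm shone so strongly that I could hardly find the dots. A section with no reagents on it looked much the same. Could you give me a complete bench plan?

The glow on your untreated section is autofluorescence, and I would reduce it with an alkaline peroxide photobleach. The most important choice is to do this once amplification is complete and before detection starts.

Adding it to pretreatment seems safer, but that compromises staining, presumably because alkali attacks the RNA before the probes bind. You would risk undercounting all three genes. Leaving it until the end exposes your Opals to bleach. In between, the probes and amplifiers are assembled and sturdy enough to yield countable spots.

1. Dewax and pretreat as usual, including the kit's own peroxide block, target retrieval and protease.
2. Hybridize the three probes.
3. Apply AMP1, AMP2 and AMP3 with their normal washes, then dip the slides in PBS.
4. Make up fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Submerge the slides flat in a transparent dish, and set it on a white lightbox for 30 minutes.
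5. Rinse generously with sterile deionized water, followed by wash buffer. Any carryover could inhibit HRP.
6. Develop the first channel with its HRP reagent, Opal and HRP blocker, then repeat for the other two.
7. Stain for cytokeratin, counterstain and mount.

Start with your practice block, because the support for this sequence is qualitative and its transfer to manual staining needs confirming. Cut four consecutive sections. Probe two for PPIB and two for dapB, and bleach one of each pair. Image all four with identical settings, and measure background intensity and spots per cell.

Move on to the patient slides if background drops, PPIB counts are maintained and dapB remains essentially empty. Should PPIB counts decline, try a shorter incubation at step 4. Do not try to rescue them by bleaching ahead of hybridization.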